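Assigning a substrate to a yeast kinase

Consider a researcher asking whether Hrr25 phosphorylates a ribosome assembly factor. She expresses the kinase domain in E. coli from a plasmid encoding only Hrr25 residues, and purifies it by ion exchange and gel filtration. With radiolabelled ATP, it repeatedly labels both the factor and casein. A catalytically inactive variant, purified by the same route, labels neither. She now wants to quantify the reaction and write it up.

These data call for an ordinary quantitative kinase assay. Extra work is needed when the enzyme is a fusion, particularly with GST, because such preparations can label proteins that the free kinase does not while passing both positive and inactive controls. One then cleaves or swaps the tag and compares the two substrates again. Here the plasmid encodes only Hrr25 residues, so the activity has already been seen with untagged enzyme. She can proceed as follows.

1. Check the active and inactive proteins on a stained gel and measure their concentrations. The mutant is a useful control for contaminating kinases only if it is present at comparable amount and purity.
2. Set up the factor and casein at equal molar concentrations, with the same ATP mixture and incubation time. Include reactions without enzyme, without substrate and with the mutant. The reaction without substrate identifies bands due to autophosphorylation.
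3. Titrate the kinase and image all lanes in one unsaturated exposure. Use the range in which signal rises in proportion to enzyme, since reactions nearing completion make good and poor substrates look alike.
4. Subtract background from each band and divide the factor's signal by casein's. Repeat the measurement to estimate its variability.
5. If a different kinase is known to modify the same site, titrate it alongside as a benchmark. Test the factor within its native complex as well, where the site may be less accessible.

With linear labelling and a blank mutant control, she should report that the Hrr25 kinase domain directly phosphorylates the factor in vitro, giving the efficiency relative to casein under the stated conditions. Any negative result with the native complex applies to that assembly and that detection limit. Whether the reaction occurs in yeast, or affects ribosome assembly, is a question for experiments in cells.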